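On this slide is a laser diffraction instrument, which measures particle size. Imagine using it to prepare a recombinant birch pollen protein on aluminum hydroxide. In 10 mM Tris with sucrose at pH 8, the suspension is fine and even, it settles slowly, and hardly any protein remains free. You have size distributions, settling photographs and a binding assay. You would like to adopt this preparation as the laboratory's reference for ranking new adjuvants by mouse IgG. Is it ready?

Tidy distributions like these arise when charged particles repel one another, as they readily do with few ions around. They cannot tell you potency, and neither can complete binding. Alum in very little salt may give weak antibody responses, making everything ranked against it look better.

Work out the ionic strength by multiplying each ion's final concentration by its charge squared, summing and halving. You get about 5 mM, against roughly 150 mM in saline. So prepare another suspension containing 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, counting the adjuvant's volume. Confirm that the protein stays soluble, mostly bound and recognizable by conformational antibodies.

It may look coarser, because salt screens charge. Do not discard it for that. No optimal size is established, so use the instrument to check consistency after fixed mixing and holding times.

Choose your reference by mouse IgG at 0.1, 1 and 10 µg of protein, with aluminum held constant and a protein-only control. Include both suspensions, since evidence for salt's benefit is narrow and its mechanism unproven.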